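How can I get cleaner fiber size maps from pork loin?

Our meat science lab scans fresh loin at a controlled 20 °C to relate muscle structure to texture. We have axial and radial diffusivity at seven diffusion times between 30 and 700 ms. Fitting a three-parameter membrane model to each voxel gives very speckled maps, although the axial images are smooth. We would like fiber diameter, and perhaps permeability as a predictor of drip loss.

The speckle arises because membrane time τ and density ζ can compensate for each other. Constraints help, but resist copying your smooth axial values into the free diffusivity, D0. They are probably too large, which pushes diameter down and permeability up.

Instead, pool radial diffusivity over a big region of each loin and run an unconstrained fit. Calculate r = D0/AD, where AD is mean axial diffusivity past 50 ms. Then hold each sample's D0 at the batch's r times its AD, and keep τ near the pooled estimates. In living human legs, r is around 0.9 and 350–750 ms works for τ, but those are model-derived figures that may not transfer to meat.

Build 100 random dictionaries of 1,000 curves, drawing ζ from 0.1–3 and adding separate, realistic noise to each. Use each voxel's median best match, with diameter = 2√(D0·τ)/ζ.

Plausible sizes emerge even from random parameters, so compare against such draws and your pooled fits, and try D0 ±10%. Don't explain drip loss with the permeability, √(D0/(4τ)), since you have essentially set it yourself.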